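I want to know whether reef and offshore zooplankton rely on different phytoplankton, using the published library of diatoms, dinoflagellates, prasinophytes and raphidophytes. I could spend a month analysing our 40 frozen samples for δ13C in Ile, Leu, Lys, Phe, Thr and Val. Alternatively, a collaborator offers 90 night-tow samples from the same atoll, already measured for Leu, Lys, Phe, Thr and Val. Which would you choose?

Your options differ in what was measured as well as in sample size. A classifier's reputation is earned with a particular set of inputs, and a single input can be all that holds two categories apart. More unknowns cannot repair an overlap among the references.

Here the larger dataset would force you to remove isoleucine from the cultures. Reef zooplankton tend to resemble diatoms and offshore ones prasinophytes, so blurring those sources could persuade you that both communities eat the same thing.

Spend the month. With only Leu, Lys, Phe, Thr and Val, cultured diatoms and prasinophytes overlap badly, whereas losing Lys would leave all four groups distinct. Measure all six, and subtract each sample's six-acid mean from its values, in cultures and animals alike. The evidence comes from one library, so also refit the cultures on the collaborator's panel, freshly centred, and inspect the cross-validated errors between those two groups. If they merge as expected, use the 90 samples only with a pooled diatom and prasinophyte source, or for comparing individual centred amino acids between habitats.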